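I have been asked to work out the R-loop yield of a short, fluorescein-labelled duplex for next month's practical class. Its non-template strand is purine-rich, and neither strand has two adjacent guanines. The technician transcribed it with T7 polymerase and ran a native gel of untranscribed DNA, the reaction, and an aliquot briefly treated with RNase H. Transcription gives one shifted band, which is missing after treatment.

Could digestion miss anything? It can when the displaced strand folds into a stable G-quadruplex, especially one with short loops. Reports of that resistance are mixed, so with such a template I would check digestion time courses and count verified bands in the undigested lane.

But this duplex has no guanine runs to build a quadruplex, and its shifted band clears completely. RNase H sensitivity is a reasonable criterion here. I will calculate the shifted band's percentage of total lane DNA, subtract the corresponding percentage after digestion, and report that yield.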